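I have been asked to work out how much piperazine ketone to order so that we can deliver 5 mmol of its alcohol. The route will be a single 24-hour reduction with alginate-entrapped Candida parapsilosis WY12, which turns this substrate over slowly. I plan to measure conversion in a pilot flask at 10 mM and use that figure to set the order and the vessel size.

What stands out is that this is a slow piperazine ketone and the beads will be used only once. For such substrates, fresh WY12 beads gelled with zinc finish the day about 10–30 percentage points ahead of calcium beads. If I pilot with calcium out of habit, I will build that shortfall into the purchase.

So I will drip the cell slurry into chilled 2% w/v zinc chloride, cure for 12 hours and wash three times in 50 mM Tris, pH 7.5. The pilot gets 300 mg of wet beads per mL of 25 mM Tris, pH 7.0, with 4% v/v isopropanol, shaken at 30 °C.

The ketone required, in mmol, is 5 divided by the product of fractional conversion and fractional workup recovery. Each mmol needs 100 mL of medium. I must use measured conversion, since a very slow ketone can remain largely unreacted even with zinc.

Zinc beads wear out quickly, so I will size the order from the zinc pilot and budget for new beads and zinc disposal in production.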